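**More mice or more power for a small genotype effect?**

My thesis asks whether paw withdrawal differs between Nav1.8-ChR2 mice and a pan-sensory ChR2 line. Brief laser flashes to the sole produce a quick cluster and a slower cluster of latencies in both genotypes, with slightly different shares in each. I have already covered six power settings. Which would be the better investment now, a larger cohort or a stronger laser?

**Accepted answer**

First try a different waveform. Every flash you used triggers synchronized firing, which can shrink apparent genotype differences. Add light that grows linearly over 15 s, stopping at withdrawal, with a shared slope that makes the quicker genotype respond around 1–2 s. Record seven or more ramps per animal, balancing order with flashes and censoring nonresponses. Then test both median latency and within-mouse SD/mean, counting each mouse once. One genotype may be steady while the other fluctuates widely. This has little replication, so pilot it in your existing animals.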